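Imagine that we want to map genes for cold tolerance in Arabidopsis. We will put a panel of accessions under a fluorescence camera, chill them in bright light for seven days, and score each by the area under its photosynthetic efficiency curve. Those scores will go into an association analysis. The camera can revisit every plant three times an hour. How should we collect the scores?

Every point on those curves requires a saturating pulse, so collecting data also treats the plant. Preliminary evidence indicates that measuring more than once an hour substantially inhibits chilled Arabidopsis. Nobody knows why. Run the camera flat out, and your map might partly describe tolerance of being measured.

We therefore start hourly, and we test even that. Matched plants of our accessions get the same cold and light, but no daytime pulses or dark spells. They must be in the same run, because Fv/Fm and ΦPSII move between runs, even within one chamber.

First, step up the light. For plants raised at 100 µmol photons m⁻² s⁻¹, go to 500, then 800. Allow 24 hours there at 21 °C, record a warm baseline day, and then cool. Eight-hour days at 4 °C in that light are workable for about a week.

Before every dawn, take Fo and Fm, which give Fv/Fm = (Fm − Fo)/Fm. Each daylight hour, take F′ and Fm′. Our efficiency is ΦPSII = (Fm′ − F′)/Fm′, and non-photochemical quenching is Fm/Fm′ − 1.

Should you want to map quenching components too, add two dark minutes and a second pulse after each reading to get Fm″. The fast part is Fm/Fm′ − Fm/Fm″, and the slow part is Fm/Fm″ − 1. Most fast relaxation reportedly fits within those two minutes, and longer darkness is reported to provoke stress responses itself.

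Now comes the step that matters most. Since you cannot rely on the curves to reveal trouble, compare the two groups for predawn Fv/Fm, final ΦPSII and growth. If the measured group is worse off, try a longer interval and test again. Three visits an hour would have to pass the same test. We map only with scores from a schedule that shows no penalty.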